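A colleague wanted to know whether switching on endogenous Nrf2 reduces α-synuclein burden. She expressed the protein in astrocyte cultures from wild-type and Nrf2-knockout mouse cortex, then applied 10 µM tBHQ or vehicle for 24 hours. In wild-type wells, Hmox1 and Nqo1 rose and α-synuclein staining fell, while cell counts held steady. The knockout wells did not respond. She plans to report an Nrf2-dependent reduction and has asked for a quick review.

Her reading is sound, and she can write it up as planned.

tBHQ becomes a doubtful choice in cortical neurons. Those cells repress the Nrf2 gene and have weak antioxidant defences. Even when trichostatin A lifts the repression, tBHQ can turn on Nrf2 targets without lowering α-synuclein, possibly because its own oxidative stress offsets the benefit. There, one would compare activators by the stress gene Jun at equal Nrf2 activation, which favours nanomolar CDDO-TFEA.

Her cells, however, are astrocytes. They express Nrf2 without help, are better defended against oxidants, and do lower α-synuclein at 10 µM tBHQ. She has no reason to add trichostatin A or look for another compound.

The ordinary analysis will do. She should normalise staining to cell number, express each treated value relative to its own vehicle control, and compare that response between genotypes, using independent culture preparations as replicates. Hmox1 and Nqo1 show that the pathway was engaged, and the knockout ties the reduction to Nrf2. Her claim should concern protein burden in cultured astrocytes, since staining does not measure degradation rate.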